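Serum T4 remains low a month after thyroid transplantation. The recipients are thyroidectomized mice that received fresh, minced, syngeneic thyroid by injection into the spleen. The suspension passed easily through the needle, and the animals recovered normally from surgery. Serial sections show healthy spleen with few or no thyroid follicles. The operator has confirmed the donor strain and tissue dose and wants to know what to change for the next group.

Operators commonly mince to 0.2–0.3 mm to help oxygen reach every cell, but very small fragments can vanish altogether. Injury to follicles and capillaries is the likely, though untested, reason. Central hypoxia is a lesser threat because the spleen perfuses grafts in roughly two days.

Measure your fragments first. If they are this fine, change the preparation as follows.

1. Divide each lobe into about three pieces and trim them to 0.7 mm. This is the most important correction. Anything bigger risks splenic bleeding.
2. Suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid.
3. Deliver it through a 20G needle. The tissue deforms to pass the roughly 0.6 mm bore, so do not trim further.
4. If pilot mice bleed, switch to 0.5 mm pieces and a 23G needle.
5. Reassess at four weeks, when T3 and T4 should be normal and sections should contain follicles with colloid.

Experience varies among laboratories, and narrow needles may contribute to the losses. Verify the correction in a few animals before repeating the whole experiment.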